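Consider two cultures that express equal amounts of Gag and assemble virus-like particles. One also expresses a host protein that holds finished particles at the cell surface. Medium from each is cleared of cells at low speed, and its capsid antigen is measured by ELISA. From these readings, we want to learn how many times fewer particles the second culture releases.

The ELISA detects particle antigen, P, and free antigen, S, so it reads T = P + S. Tethering lowers P but need not lower S, which may then make up most of the restricted signal.

Define f = P/T. Since P = fT, dividing one culture by the other gives:

Particle antigen ratio = total antigen ratio × f(permissive) / f(restricted).

Whenever restriction lowers f, the total ratio is too small, making it a probable lower bound. Imagine that P falls from 90 units to 3 while S stays at 12. The total falls about sevenfold, although particle antigen falls thirtyfold.

To obtain f, save some input, spin equal volumes at 23,000 g for three hours, and divide the amount of pellet antigen by the input amount. Verify that pellet and supernatant add up to the input, since pellet loss exaggerates restriction. Report the pellet ratio, which tracks particle number if Gag per particle is comparable.

Laboratories have had mixed results, so measure both fractions yourself. If they are similar, the total ratio suffices.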